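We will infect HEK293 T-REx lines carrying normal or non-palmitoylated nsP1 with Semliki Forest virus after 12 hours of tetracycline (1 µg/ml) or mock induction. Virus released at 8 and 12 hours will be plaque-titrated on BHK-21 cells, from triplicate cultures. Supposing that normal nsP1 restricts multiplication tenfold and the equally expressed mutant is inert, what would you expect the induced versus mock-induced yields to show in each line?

Induced cultures receive tetracycline as well as nsP1, so a drug effect on the virus could in principle mimic restriction. However, 1 µg/ml is a routine induction dose, below levels that usually disturb mammalian cells, and exposure lasts only about a day. The mutant line also receives identical treatment, so any general drug effect would appear there too. Tetracycline is therefore not a plausible source of a tenfold drop confined to one line.

Induced normal-nsP1 cultures should yield about one tenth of their mock-induced titre at 8 and 12 hours, while the mutant line should give similar titres with and without induction. With equal expression, that contrast supports palmitoylation-dependent restriction by nsP1.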